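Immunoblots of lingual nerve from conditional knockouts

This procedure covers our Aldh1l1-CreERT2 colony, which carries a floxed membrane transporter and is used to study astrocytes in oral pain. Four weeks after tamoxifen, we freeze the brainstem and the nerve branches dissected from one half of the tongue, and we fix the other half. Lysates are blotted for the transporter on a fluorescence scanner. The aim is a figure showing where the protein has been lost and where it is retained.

1. Load nerve as an experimental sample. Aldh1l1 occurs in tongue Schwann cells, and this driver can deplete a floxed protein in tongue nerves. Expect a weaker band if Schwann cells make the transporter. Normalizing brainstem to that band would understate the central loss.

2. Stain the fixed half for Aldh1l1 and S100, because a lysate cannot identify cells. Where reporter mice are available, count reporter-positive cells among SOX10-positive nerve cells, since the transgene may not follow the endogenous protein.

3. Localize the transporter and estimate the remaining signal as 1 − f × r × (1 − 2^(−t/h)). Here f is the Schwann cell share, r is the fraction of those cells losing both alleles, t is time since deletion, and h is protein half-life. Axons and vessels keep their protein, so good targeting can leave a substantial band. A mainly axonal or very stable protein may barely change.

4. Compare with nerves from tamoxifen-treated Cre-negative littermates, which have intact alleles and equal drug exposure. Subtract background, normalize to total protein, and use one value per mouse.

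5. Confirm the result in sections, measuring the glial area of bundles outlined with a separate marker. This keeps depleted bundles in the analysis.

6. If the band is unchanged, verify induction in brain and run PCR for the excised allele in nerve. Protein can outlast its gene.

7. Use a second driver or a local manipulation before attributing altered pain to astrocytes. Schwann cells, ganglionic glia and liver could also contribute.

The evidence for nerve depletion is limited to tongue immunostaining of one protein, with marker overlap seen in tumor-bearing tissue. These checks are needed to establish its extent in our healthy animals.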